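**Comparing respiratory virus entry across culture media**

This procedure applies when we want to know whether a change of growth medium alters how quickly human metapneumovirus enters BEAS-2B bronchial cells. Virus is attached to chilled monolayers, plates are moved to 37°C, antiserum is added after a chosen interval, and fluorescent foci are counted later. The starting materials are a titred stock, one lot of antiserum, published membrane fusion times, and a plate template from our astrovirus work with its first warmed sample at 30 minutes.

Each focus arises from bound virus that the antiserum could no longer stop when it was added. Counts therefore reflect the virus, cells and stopping procedure together. Metapneumovirus can pass half-escape within ten minutes, so the inherited template could miss the rise. Astrovirus 1 needs about an hour with a monoclonal or two with serum, despite releasing half its genomes in roughly 45 minutes. Thus even a later event, such as fusion or uncoating, sets no dependable upper limit.

1. **Fix the antiserum lot, dilution, exposure time and temperature.** Changing any of these can move the curve and calls for recalibration.
2. **Add antiserum to some wells before warming.** These should be virtually free of foci. Survivors suggest weak neutralization or accidental warming during attachment.
3. **Run a full series in the standard medium.** Use 0, 5, 10, 20, 30, 60 and 120 minutes. This step matters most, because only your own curve shows where the assay is sensitive.
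4. **Divide foci with antiserum by foci in matched wells without it.** This gives the escaped fraction at each time.
5. **Bracket 0.5 before interpolating.** If five minutes is already above it, repeat with earlier samples. If counts are still rising at the end, extend the series.
6. **Compare media at the interpolated time.** Much earlier, controls have too few foci. Much later, delayed virus may have caught up.
7. **Normalize each medium to its own antiserum-free wells.** This accounts for differences in overall infection. With identical stopping conditions, slower entry gives a lower fraction.
8. **Confirm any delay with an antibody-free assay.** Compare fold changes, and never subtract half-times from different assays to time an intermediate step. Report your value as an escape time, since true internalization timing requires inactivating surface virus by chemical or biochemical means other than antibodies.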